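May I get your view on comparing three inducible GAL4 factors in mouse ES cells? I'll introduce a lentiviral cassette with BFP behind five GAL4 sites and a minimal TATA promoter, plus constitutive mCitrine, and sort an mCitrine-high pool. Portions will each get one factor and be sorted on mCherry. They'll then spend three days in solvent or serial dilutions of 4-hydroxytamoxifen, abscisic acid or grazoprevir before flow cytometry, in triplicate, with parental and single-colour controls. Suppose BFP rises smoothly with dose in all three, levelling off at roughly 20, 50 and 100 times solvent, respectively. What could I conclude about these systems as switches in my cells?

I first ask what separates each treated sample from its solvent control. They share the reporter, factor and sorting history, leaving only the drug. Could the minimal promoter fire by itself? Some integration sites probably allow that, but this background is present in both samples and compresses the ratio. It evidently has not obscured responses of 20-fold or more. Drug fluorescence or general effects on cell state are also very unlikely to produce such large, saturating increases, and dosing reporter-only cells would check that.

Between systems, less cancels. The common reporter pool makes integration effects similar, but each factor has its own abundance and drug-independent activity. A fivefold difference in baseline could account for the whole spread with identical maximum outputs, so I would read the absolute off and on levels from the same flow data before calling one the strongest or tightest.

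I would conclude that all three work as dose-responsive switches in these ES cells, with population dynamic ranges at three days of roughly 20-fold for 4-hydroxytamoxifen, 50-fold for abscisic acid and 100-fold for grazoprevir. The grazoprevir system has the widest range as you have built it, and the histograms will show whether dose tunes each cell's output or the fraction responding.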